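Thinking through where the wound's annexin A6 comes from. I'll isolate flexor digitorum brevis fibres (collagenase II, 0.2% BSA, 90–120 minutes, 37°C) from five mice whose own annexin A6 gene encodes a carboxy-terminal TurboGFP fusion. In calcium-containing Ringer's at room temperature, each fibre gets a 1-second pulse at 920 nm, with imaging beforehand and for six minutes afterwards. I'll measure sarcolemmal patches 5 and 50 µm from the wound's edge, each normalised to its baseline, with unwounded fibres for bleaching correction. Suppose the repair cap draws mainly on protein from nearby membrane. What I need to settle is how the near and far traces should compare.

If the cap recruits from adjacent sarcolemma, that membrane should lose annexin A6 as the cap brightens. Taking a rough lateral diffusion coefficient of 0.1 to 1 µm²/s, protein crosses 5 µm in seconds to a couple of minutes, whereas 50 µm takes a hundred times longer, beyond my recording.

Could TurboGFP be putting the protein in the wrong place? Expression from the native gene avoids overloading binding sites, and the calcium-binding repeats are all retained. Both patches contain the same fusion and are normalised to their own baselines, so a shift in resting distribution would affect both alike. It could not create a wound-triggered loss that depends on distance. The tag would have to largely prevent membrane binding or recruitment to spoil this comparison, and the images themselves would reveal that.

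After bleaching correction, the 5 µm trace should therefore fall below baseline as the cap grows, while the 50 µm trace should stay close to 1, like the unwounded fibres, with at most a small, late dip.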